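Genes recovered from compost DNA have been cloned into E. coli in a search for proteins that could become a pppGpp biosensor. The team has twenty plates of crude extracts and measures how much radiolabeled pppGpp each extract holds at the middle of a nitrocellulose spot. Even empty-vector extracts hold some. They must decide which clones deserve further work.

A clone's score is Z = (fraction bound − plate mean)/plate standard deviation. Proteins that accept both GTP and pppGpp can raise the mean and spread, pushing a selective clone below threshold before any specificity test. Occupying their sites with GTP should reverse this.

So assay all twenty plates twice, once plain and once with 100 µM unlabeled GTP. Score the runs separately and retain Z above 2.5 in either, since competition removes dual binders. How often this uncovers additional proteins is unknown. Test newcomers with purified-protein binding curves.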